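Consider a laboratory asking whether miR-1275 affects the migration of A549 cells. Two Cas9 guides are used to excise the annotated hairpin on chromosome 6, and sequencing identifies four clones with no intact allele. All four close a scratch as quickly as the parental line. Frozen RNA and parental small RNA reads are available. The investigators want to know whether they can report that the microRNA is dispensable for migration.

The conclusion requires loss of the RNA, which genotyping cannot show. A sequence of length L has about 2G/4^L chance matches in G bases, or roughly 0.4 for a human 17-mer. Older assemblies also leave out most ribosomal DNA (rDNA), whose transcribed regions match both miR-1275 and miR-4466. Hundreds of these repeats remain after editing.

First, search a telomere-to-telomere assembly with the mature sequence, since the hairpin's flanks may belong to the wrong locus. Realign the raw reads with multimappers retained and rDNA filters off, using reads that extend beyond the shared sequence to distinguish sites. Treat each site as a candidate, because transcription does not establish maturation.

The decisive step is to measure mature miR-1275 in every clone alongside parental cells, with a synthetic RNA pool lacking the target as the blank. If the RNA persists, the scratch assay has not tested its absence. If it disappears, as it can, the phenotype is interpretable. Findings on the rDNA contribution differ between laboratories, so make this check in each cell line.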